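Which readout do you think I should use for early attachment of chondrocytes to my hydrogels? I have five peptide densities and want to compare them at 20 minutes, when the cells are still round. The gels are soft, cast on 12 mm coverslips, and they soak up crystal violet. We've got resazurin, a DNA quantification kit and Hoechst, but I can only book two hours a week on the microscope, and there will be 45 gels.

I'd use Hoechst and count nuclei. At 20 minutes you may have few cells attached, particularly at the lowest peptide density, and direct counting stays sensitive where resazurin struggles. Fixing also lets you spread the imaging over several bookings.

- Seed about 20,000 cells per cm² in serum-free medium, so adsorbed serum proteins don't obscure the peptide effect. After harvesting, neutralize any trypsin, wash, and allow about 30 minutes of recovery in suspension.
- Stagger the seeding so every gel gets exactly 20 minutes at 37°C, with all five densities in each batch.
- Dip each coverslip three times in warm PBS containing calcium and magnesium, then move it to a fresh well. Round cells are easily lost to a pipette jet, so keep the handling identical.
- Fix in 4% paraformaldehyde for 15 minutes, stain with Hoechst at 1 µg/mL for 10 minutes, and rinse. The gels should keep for a couple of weeks in PBS, in the dark at 4°C.
- Take five fields per gel at 10x, at preset positions away from the edge, and count them later in Fiji.

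At three to four minutes per gel, all 45 will fit into two sessions. A 4x objective could get you down to one if it resolves the nuclei cleanly. Average the fields to give cells per mm² for each gel, and compare densities across independent cell preparations.

Before the main run, try a peptide-free gel and one at your highest density to check that the wash separates them and the background is low. If focusing through the gel is difficult, invert it into a drop of PBS on thin glass.

The DNA kit is the better choice if the gels fluoresce or you lose your microscope slot, provided it's a sensitive fluorescent assay. Lyse in fresh wells to exclude cells stuck to the plastic, and run known cell numbers with blank gels to check recovery.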